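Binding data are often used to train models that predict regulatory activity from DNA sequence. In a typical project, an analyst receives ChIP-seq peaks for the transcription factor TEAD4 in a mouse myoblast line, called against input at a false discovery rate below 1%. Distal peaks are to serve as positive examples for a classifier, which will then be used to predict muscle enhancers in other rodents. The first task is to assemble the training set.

Restrict the positives to accessible sites. Take each peak's most enriched 250 bp and retain it only if it directly overlaps a DNase-sensitive region from the same or closely related cells, such as primary myoblasts. Statistical significance alone is insufficient: a quarter or more of peaks may occupy closed chromatin, and these are predominantly distal and seldom validate. A classifier trained on them learns from mislabeled examples. The gain varies, so test retained and excluded peaks by independent ChIP-qPCR. Omit this restriction for pioneer factors, heterochromatin proteins, or cells whose chromatin has been remodeled relative to the map.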